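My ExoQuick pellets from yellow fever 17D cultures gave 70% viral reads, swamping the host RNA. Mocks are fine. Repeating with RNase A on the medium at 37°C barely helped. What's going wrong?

You're almost certainly precipitating virions. ExoQuick brings them down with the vesicles, and at 37°C their envelope shields the genome from RNase A. Heat opens flavivirus virions to digestion, while vesicles are more stable.

To confirm, treat aliquots with RNase with and without 1% Triton X-100, then run 17D RT-qPCR. A large drop only with detergent means the RNA is membrane-protected. I'd try these fixes in order:

1. Add 1 U/mL RNase A to cleared medium, without detergent, then heat at 56°C for 1 hour. Spin out denatured protein at 3,000 g for 15 minutes, precipitate the supernatant and lyse the pellet directly in strong denaturant. Pilot this for 17D by plaque assay and RT-qPCR, including host RNAs, since some cargo may be lost.
2. Deplete the viral sequence. Tile antisense DNA oligos across the 17D genome and digest with RNase H, followed by DNase, ideally alongside rRNA depletion. This works on RNA you already have. For very low inputs, Cas9 depletion of the finished libraries is safer.
3. Capture vesicles on CD63, CD81 and CD9 beads if you need to exclude virions physically. Expect lower yield and some remaining viral RNA.
4. Use an iodixanol gradient if you have plenty of medium, checking fractions for CD81 and viral RNA because the peaks can overlap. Size exclusion and 0.22 µm filtration won't separate them usefully.

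Harvesting before cytopathic effect also helps by limiting viral RNA from dying cells. Whichever you choose, process the mocks identically.

With only a few samples, sequencing the existing infected libraries about three times deeper may be cheapest, provided host duplication is low. Remove viral reads before normalising, or host transcripts will look falsely reduced.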